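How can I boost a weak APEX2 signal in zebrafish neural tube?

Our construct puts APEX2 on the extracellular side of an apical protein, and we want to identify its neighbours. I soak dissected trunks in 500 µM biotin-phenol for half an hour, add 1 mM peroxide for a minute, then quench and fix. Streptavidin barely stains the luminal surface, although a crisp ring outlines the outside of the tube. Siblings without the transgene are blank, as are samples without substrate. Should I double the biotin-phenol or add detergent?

The ring around the tube is the telling detail, because that is where the basement membrane lies, a whole epithelium away from your enzyme. You may well be labelling too much. Excess radicals are thought to use up nearby targets and diffuse until they meet matrix rich in reactive residues such as tyrosine. The bait then looks dim by comparison, and more substrate or detergent could make matters worse. Your blanks would be blank either way, as the ring also depends on enzyme and substrate.

Here is what I would do.

1. Stain for APEX2 and biotin together, image the full depth of the tube and measure how far apart the peaks are. Don't rely on the advertised radius of 20–300 nm.
2. Most importantly, go down in substrate. Run 500, 50, 40, 20 and 10 µM with your present soak, peroxide and reaction time. Even 50 µM can be too high.
3. As an alternative, stay at 500 µM and quench after 15 seconds.
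4. Work out R = (luminal intensity − background) / (ring intensity − background) cell by cell. Pick a condition where R is high, the biotin peak sits on the bait and the signal shows up reliably.
5. To check that the ring is matrix, treat labelled, fixed trunks with 0.05% collagenase for 30 minutes. It should disappear, and turning up the laser should help you see faint local label.
6. Repeat the titration if you move to whole embryos or a bait in another compartment, and image your final conditions before any pulldown.

The evidence behind this is modest. It comes from HRP imaging in a single fly tissue, the saturation mechanism is inferred, and better specificity has not been confirmed by mass spectrometry. APEX2 should behave similarly because it shares the chemistry, and your dilution series will show whether it does.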